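A cell biologist would naturally assume that cells labeled "cycling" before a stress remain so. In fact, many enter a resting state and survive better. Counting them with cells that keep dividing raises that group's survival, and makes rest seem less protective than it is.

A pharmacologist might expect an effective carbon monoxide drug to raise the gas in its target organ. It need not do so measurably, probably because the assay also counts a large, fluctuating natural reservoir. The first measurement, and probably the second, blurs a real difference by including material that doesn't show it.

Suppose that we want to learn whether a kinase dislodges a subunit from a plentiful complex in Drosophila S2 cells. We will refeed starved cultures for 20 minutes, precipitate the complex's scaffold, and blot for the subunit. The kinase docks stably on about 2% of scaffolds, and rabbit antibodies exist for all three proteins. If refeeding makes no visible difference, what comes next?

Match the parts before choosing.

| Case | Part of interest | Counted with it |
|---|---|---|
| Stressed cells | Cells that keep cycling | Cells that enter rest |
| Mouse organ | Gas from the drug | Natural gas pool |
| Fly complex | Scaffolds carrying kinase | The other 98% |

Losing the subunit from half of the docked complexes would lower the blot signal by about 1%. A negative result could therefore send us away from a real mechanism. The comparisons give grounds to suspect this, but cannot establish that the fly kinase does anything.

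The next experiment is to immunoprecipitate the kinase and measure its passengers' ratio. Choose an antibody that ignores activation state, begin with milligrams of lysate, and verify that scaffold survives the washes at levels above an IgG control. Blot kinase, scaffold and subunit in starved and refed samples. A change in composition should reduce subunit per scaffold without reducing scaffold per kinase. If both proteins fall equally, conclude only that less complex is bound.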